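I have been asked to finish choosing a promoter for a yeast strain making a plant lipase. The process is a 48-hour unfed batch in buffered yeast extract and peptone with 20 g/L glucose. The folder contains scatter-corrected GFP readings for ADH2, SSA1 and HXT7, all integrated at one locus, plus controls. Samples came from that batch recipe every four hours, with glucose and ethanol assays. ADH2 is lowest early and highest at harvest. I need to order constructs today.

The natural reading is that ADH2 wins. What could make that wrong? Its strength gets overestimated when someone measures cells raised on ethanol and assumes that cells which have just finished their glucose will match them. In minimal-medium batches, it can fall well short.

These readings, though, come from our own glucose recipe, followed through depletion to harvest. The cells have been through the same transition that the production cells will face, so I am not extrapolating from another condition. The medium is also rich, where ADH2 can work well. I have no reason to overrule the ranking or repeat the screen.

I will order the ADH2 lipase construct as the lead and the runner-up as a backup, keeping the locus and terminator used for the reporters. Then I will grow both for 48 hours and compare growth and lipase titre. That is the ordinary check when replacing GFP with a real product, since good growth alone would not tell me that any enzyme was being made.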